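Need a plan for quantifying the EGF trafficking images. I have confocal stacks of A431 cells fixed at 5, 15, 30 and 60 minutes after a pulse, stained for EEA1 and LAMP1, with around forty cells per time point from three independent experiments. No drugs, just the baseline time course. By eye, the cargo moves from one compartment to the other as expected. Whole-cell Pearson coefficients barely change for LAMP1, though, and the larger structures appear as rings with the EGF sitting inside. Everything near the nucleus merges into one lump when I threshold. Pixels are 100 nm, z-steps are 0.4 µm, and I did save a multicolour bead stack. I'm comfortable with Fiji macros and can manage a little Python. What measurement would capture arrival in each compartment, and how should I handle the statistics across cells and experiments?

Measure the fraction of each cell's vesicular EGF intensity in EEA1-positive and LAMP1-positive compartments. Pearson misses arrival because luminal cargo and the surrounding membrane occupy different pixels.

- Correct chromatic shift using the beads, subtract background and outline each cell.
- Segment the EGF spots in 3D, which avoids splitting the perinuclear marker lump. Difference of Gaussians followed by seeded watershed in the 3D ImageJ Suite works well.
- Measure each marker over the spot plus a margin of two or three pixels to catch the rings. Use the spot's brightest plane, given your z-spacing.
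- Call a spot positive above the 95th percentile of nearby randomised positions, which allows for crowding. Report EEA1 only, LAMP1 only, both and neither.

Check overlays on a few blinded cells, then freeze the settings. If the perinuclear region remains unresolved, report it separately. Manders coefficients using hole-filled marker masks are a simpler fallback. Also plot total EGF per cell, since degradation can hide late arrival.

Your n is three. Average cells within each experiment and time point, then plot the three trajectories over the individual cells. Analyse those means by ANOVA with experiment as a block, reporting confidence intervals for a planned comparison such as 5 versus 60 minutes. With very uneven cell counts, use a mixed model with experiment and coverslip as random effects.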